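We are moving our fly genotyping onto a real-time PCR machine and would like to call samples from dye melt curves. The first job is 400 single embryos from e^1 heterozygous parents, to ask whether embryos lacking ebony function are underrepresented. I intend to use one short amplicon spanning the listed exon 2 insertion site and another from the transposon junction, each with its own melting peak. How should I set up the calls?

Start with DNA from dark e^1 adults. The supposedly wild-type amplicon can still form in these homozygotes, so your plate could falsely suggest that mutant embryos are missing. Findings are not uniform across labs, which makes this control essential.

If it amplifies, change to e^11. Map its approximately 500 bp deletion, then design one amplicon inside it and another across the deletion junction. Wild types give the first, mutants the second, and heterozygotes both. Validate the peaks on known genotypes. Avoid screening by expression, because e^11 has raised mRNA despite undetectable protein.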